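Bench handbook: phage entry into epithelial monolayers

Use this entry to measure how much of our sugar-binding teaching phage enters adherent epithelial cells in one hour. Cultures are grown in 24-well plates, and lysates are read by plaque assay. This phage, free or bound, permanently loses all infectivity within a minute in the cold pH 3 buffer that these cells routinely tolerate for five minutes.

An acid rinse is customary, although it can damage cells and leave hardy phage infectious on their surface. That can happen with polysialic acid-binding phage, which calls for displacement with soluble receptor. Our phage dies under conditions the cells tolerate, so use acid as usual.

1. Apply the cold buffer for two minutes to inactivate external phage.
2. Rinse with PBS to restore neutral pH, and check that the cells look healthy.
3. Lyse and titer to count internal phage.
4. Subtract the titer of matched unlysed cells, which also confirms that the rinse worked.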